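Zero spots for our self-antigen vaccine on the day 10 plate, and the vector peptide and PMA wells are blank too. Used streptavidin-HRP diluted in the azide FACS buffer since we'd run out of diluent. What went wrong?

The azide is almost certainly the culprit. It inhibits HRP, so the conjugate can bind normally and still produce no color. Blank PMA and vector wells fit a detection failure, which means this plate tells you nothing yet about your vaccine.

If you still have the plate, try redeveloping it, because the captured cytokine and detection antibody should still be there. Wash five or six times with azide-free PBS, add fresh streptavidin-HRP at the usual dilution in PBS with 0.5% BSA, and incubate for an hour at room temperature. Wash again, finishing with plain PBS, and add fresh substrate, watching the PMA wells. The first conjugate may occupy much of the biotin, so repeating the biotinylated detection antibody for two hours beforehand is reasonable, though it may add little. Treat any recovered spots as qualitative, especially if the membrane has dried.

To confirm the cause in minutes, dilute a little conjugate in the FACS buffer and some in plain PBS, then add a few microliters of each to substrate, ideally soluble ELISA TMB. Much weaker color from the FACS buffer points to azide. If neither develops, replace the substrate or conjugate, and check that peroxide went in if you use AEC. If both develop well and the rescue stays blank, check for a missed antibody step or dead cells.

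For reportable numbers, repeat with leftover or frozen splenocytes, counting viable cells and keeping the same controls. Without those, you'll need spare vaccinated mice or another cohort. Filtered PBS with 0.5% BSA is a fine substitute diluent next time, and it's worth labeling the FACS bottle "contains azide, not for HRP."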